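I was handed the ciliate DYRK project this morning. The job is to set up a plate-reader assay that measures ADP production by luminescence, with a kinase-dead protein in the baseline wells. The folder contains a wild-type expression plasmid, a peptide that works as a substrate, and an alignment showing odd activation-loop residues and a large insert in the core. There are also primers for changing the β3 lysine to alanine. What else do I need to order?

I need more primers. With a core this odd, that mutant could remain half active, and I would be subtracting real signal. Nobody knows how often this happens, so I'll measure it. Testing for dominant negativity won't help, since active mutants can interfere and dead ones may not.

I'll also mutate the catalytic aspartate, the loop tyrosine (to phenylalanine) and the odd loop residues. Replicate wells get equal enzyme under linear conditions. After subtracting a mock preparation from everything, I'll divide by wild type. A well-behaved mutant near zero becomes my baseline.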